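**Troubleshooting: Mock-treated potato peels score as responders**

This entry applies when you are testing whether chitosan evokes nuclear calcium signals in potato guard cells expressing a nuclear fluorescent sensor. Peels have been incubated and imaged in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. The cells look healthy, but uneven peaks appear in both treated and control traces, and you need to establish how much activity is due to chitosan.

**Likely cause:** Suspect the CaCl₂ in the imaging solution. A low-calcium, high-potassium medium is easily assumed to keep cells at rest, yet 20 µM is sufficient to set off nuclear fluctuations in Arabidopsis guard cells. These add to the peak tally and lift baseline fluorescence, making real responses look smaller. Raising the peak threshold is a poor remedy, since it discards real events as well.

**Confirm it:** The evidence covers one sensor in Arabidopsis, and the mechanism is unknown. Image your potato peels for a complete run in medium with and without CaCl₂, switching to vehicle at the usual time. Activity that disappears on omission points to the medium.

**Fix it:**

1. Retain the complete medium for the three-hour opening period in light.
2. Mount the peel and perfuse with 10 mM MES, 50 mM KCl and 1% sucrose, pH 6.15, adding neither calcium nor chelator. This is the change that matters most.
3. Acquire a frame every ten seconds for five minutes.
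4. Introduce chitosan in the step 2 solution and continue for 45 minutes. Using complete medium here would stimulate the cells with calcium too.
5. Apply 100 mM CaCl₂ for the last five minutes to distinguish unresponsive nuclei from failed sensors.
6. Average the 30 baseline frames to obtain F₀ and convert readings to y = (F − F₀)/F₀. Accept excursions that rise and fall by at least 0.5, after checking this cutoff against noise. Report area as well, adding up (y₁ + y₂)(t₂ − t₁)/2 for successive frames.

**If problems remain:** When controls still fluctuate, check for residual calcium in the tubing or chamber and for drifting focus. When treated wild-type cells fall silent, shorten their time without calcium. Chitosan may also need external calcium to act, in which case supply the two together and judge the result against calcium alone.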